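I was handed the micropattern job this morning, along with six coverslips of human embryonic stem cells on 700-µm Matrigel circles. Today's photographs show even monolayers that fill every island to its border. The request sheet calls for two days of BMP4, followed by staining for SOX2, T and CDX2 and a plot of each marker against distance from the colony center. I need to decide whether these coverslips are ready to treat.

Radial profiles like these arise because cells at the border of a confined colony experience signals differently from cells inside it. They adopt different fates, which appear as concentric bands after staining.

Do the filled islands matter? They would if I were using SB431542 and CHIR99021 to raise central protrusions for spinal cord organoids. That induction has to begin with islands about half covered or more, but with matrix still exposed. Full ones mostly round into domes, even though their SOX2 centers and T edges usually look fine.

My sheet specifies BMP4, however, and asks only where the markers lie. This is a flat patterning assay, which normally starts from confluent colonies. There is no protrusion to lose, so I have no reason to reseed.

I will add BMP4 today and fix in two days. Then I will image intact colonies, normalize each marker to the nuclear stain, and average the signal in concentric bins. I will plot the profiles with their variation between colonies, as requested.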